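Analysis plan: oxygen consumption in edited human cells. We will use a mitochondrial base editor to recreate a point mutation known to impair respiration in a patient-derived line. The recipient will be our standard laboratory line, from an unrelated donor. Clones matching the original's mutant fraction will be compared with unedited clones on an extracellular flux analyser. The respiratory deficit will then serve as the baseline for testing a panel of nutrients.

Before editing, we will compare both lines' complete mtDNA coding sequences. Verifying the target alone is insufficient: in flies, an otherwise harmless variant in a second mitochondrial gene can abolish a mutation's lethality, and our allele might also depend on its surroundings.

If the sequences differ elsewhere, we will first seek cells from the patient's maternal lineage, or the closest available match. Any unmatched or unverified recipient will undergo a small respiration pilot, alongside the patient line if possible. Its clones will enter the nutrient analysis only if they reproduce the deficit.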